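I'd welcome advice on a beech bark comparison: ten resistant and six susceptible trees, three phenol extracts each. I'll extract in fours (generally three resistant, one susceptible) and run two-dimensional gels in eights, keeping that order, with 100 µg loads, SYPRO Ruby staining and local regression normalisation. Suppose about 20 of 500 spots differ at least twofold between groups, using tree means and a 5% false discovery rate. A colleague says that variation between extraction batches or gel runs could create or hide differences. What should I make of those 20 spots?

SYPRO Ruby reports the protein reaching each gel position, so recovery, focusing and staining can all alter a spot. Normalisation removes broad intensity shifts, although not spot-specific ones. To create a group difference, those shifts must track resistance, and mixed batches expose both groups to them.

The balance is imperfect, however. With 30 resistant and 18 susceptible extracts, strict three-to-one batches would leave eight susceptible extracts over. Even if those shared one run, it would need a roughly three- to fivefold spot-specific bias to shift the susceptible mean twofold. That is unlikely across 20 spots, and a few two-and-two batches would avoid the imbalance. Without real differences, the expected result would be few or no significant spots, with gels clustering by run. Batch noise is more likely to hide modest differences.

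Susceptible bark may also contain wound-response or fungal proteins, which could readily differ twofold and would affect the interpretation.

The 20 spots are therefore best read as real differences associated with resistance status, with roughly one false discovery expected. Confirming their direction within mixed runs is a sufficient batch check. They merit identification as candidate markers, though they may reflect responses to disease as well as causes of resistance.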